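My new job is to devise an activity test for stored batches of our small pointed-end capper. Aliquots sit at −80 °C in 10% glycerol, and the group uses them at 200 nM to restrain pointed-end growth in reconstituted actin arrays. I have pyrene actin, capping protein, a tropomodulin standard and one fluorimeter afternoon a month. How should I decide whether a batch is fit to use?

"Activity" covers two things here, because the process being inhibited can run either way. A test of one direction can stand in for the other only if both need similar doses. Otherwise the pass mark ends up measuring something the users never ask of the material.

Our users need subunit addition blocked. The tempting quick test is to dilute filaments into 200 nM capper and watch subunit loss, and tropomodulin would pass it nicely. Yet some small cappers need roughly 100 to 250 times more protein to slow loss than to block addition, for reasons nobody has established. If ours is like them, it would do almost nothing beside a healthy standard, and I'd throw away good batches.

So I'll test elongation, since weak protection doesn't establish weak capping of growing ends. I'll incubate each batch with seeds (0.8 µM F-actin, 8 nM capping protein), add 2 µM monomer with 8% pyrene label, and divide the initial slopes by that of a storage-buffer control. Threefold steps from 3 nM to about 2 µM will do to start, extended if they miss the midpoint. A batch passes if its midpoint and its inhibition at 200 nM match fresh protein within the assay's repeatability.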